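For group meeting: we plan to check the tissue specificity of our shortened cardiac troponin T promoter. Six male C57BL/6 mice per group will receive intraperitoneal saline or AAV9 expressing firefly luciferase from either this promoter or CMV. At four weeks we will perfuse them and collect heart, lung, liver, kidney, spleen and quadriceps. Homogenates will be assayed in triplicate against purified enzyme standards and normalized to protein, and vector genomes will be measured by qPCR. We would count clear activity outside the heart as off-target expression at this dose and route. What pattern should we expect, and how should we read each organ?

We should see strong heart activity from both vectors, with CMV also active in quadriceps and variably elsewhere. Liver will probably carry the most genomes, so even slight leak from our promoter could give a clear signal there. CMV tends to be silenced in liver, which makes it a shaky yardstick, but qPCR lets us judge activity against delivery. Quadriceps activity would suggest that the shortened promoter has lost some discrimination between striated muscles. Kidney and spleen should be near saline, although silence means little wherever genomes are scarce.

Could the standards mislead us? Purified enzyme lacks the light-absorbing heme of a homogenate, so we may underestimate activity, particularly in spleen. Perfusion reduces that problem, and comparing promoters within an organ largely cancels it. It also cannot create a false positive. Intraperitoneal delivery might favor abdominal surfaces or occasionally miss, but our claim is limited to this route, and genome counts will expose failed injections.

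What about our assumption that the other five organs contain no cardiac muscle? That fails for lung. In mice, sleeves of cardiomyocytes follow the pulmonary veins well into the lobes, and they express cardiac troponin T. AAV9 will probably reach them, so a perfectly faithful promoter could give lung activity clearly above saline. We cannot be sure of its size, but perfusion and trimming the hilum would not eliminate it, and neither homogenates nor qPCR could distinguish it from leak in alveolar cells. We would risk rejecting a good promoter for working in the right cell type.

So we will run the study as planned, but fix the same lung lobe from every mouse and costain for luciferase and cardiac troponin if the lung homogenates are positive. Signal confined to troponin-positive vein walls will count as cardiomyocyte expression, and signal we cannot localize will remain unresolved. Staining in airways or alveoli, or clear activity in liver, kidney, spleen or quadriceps, will count as off-target.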